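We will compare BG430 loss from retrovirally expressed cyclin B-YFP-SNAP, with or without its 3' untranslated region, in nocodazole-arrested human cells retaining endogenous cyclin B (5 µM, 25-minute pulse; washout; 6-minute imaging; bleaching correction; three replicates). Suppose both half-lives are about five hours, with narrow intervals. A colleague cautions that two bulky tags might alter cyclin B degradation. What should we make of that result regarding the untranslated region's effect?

Both constructs encode exactly the same tagged protein, since the untranslated region changes only the mRNA. Any effect of the tags on degradation is therefore shared. To hide a difference, the tags would have to make turnover unresponsive to normal regulation, which is unlikely with C-terminal tags that leave the N-terminal destruction box intact. A five-hour half-life is also consistent with the slow cyclin B loss expected during arrest.

We will conclude that the 3' untranslated region has no appreciable effect on the reporter's degradation in nocodazole, within our intervals, and report five hours as the fusion protein's half-life. Because BG430 follows only previously labelled protein, an effect on synthesis remains possible.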